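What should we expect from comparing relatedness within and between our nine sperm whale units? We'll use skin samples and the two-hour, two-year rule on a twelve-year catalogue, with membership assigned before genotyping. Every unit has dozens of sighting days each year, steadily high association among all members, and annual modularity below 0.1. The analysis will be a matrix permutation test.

You might fear circularity, but genotypes cannot influence assignments made before they exist.

A subtler question concerns pooling twelve years of links that never lapse. Doing so can hide periods of separation, making two merging units or loosely attached matrilines look like one cohesive family and lowering its apparent relatedness. That requires subdivision in at least some years. Your annual values are well below the roughly 0.3 that suggests it, association stays high throughout, and the sightings are dense enough for this to be informative.

The usual rule therefore suits your catalogue. Keep all nine units and run the test as planned. Expect higher relatedness within units, since they are generally built around maternal kin. Something like 0.14 within and zero between is plausible, although populations differ and yours need not match those figures.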